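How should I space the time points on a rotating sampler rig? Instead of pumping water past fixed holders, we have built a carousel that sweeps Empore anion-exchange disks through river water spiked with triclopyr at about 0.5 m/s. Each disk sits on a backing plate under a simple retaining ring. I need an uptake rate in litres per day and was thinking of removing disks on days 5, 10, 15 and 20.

Change the holders before choosing the dates. Moving a disk through water exposes it to flow just as a river does, and bare disks can begin to lose integrity after around seven days. Three of your four collections could therefore be hard to lift out and extract. Cleaning up the extracts would not help. Open rings are best kept for yes-or-no exposures of one to four days.

Clamp a 0.2 µm polyethersulfone membrane, soaked overnight in methanol and rinsed, over every disk, and use the identical assembly outdoors. The cause of the deterioration is unsettled and your rig may differ, so give a few spare positions to bare disks if you want to check.

Then sample early, perhaps on days 1, 2, 4, 6, 9 and 14, because covered disks can still be half equilibrated by day six. Replace the water before about 10% has been cleared. Fit M(t) = M∞(1 − exp(−kt)), take the straight-line slope through points up to ln(2)/k, and divide by the mean measured water concentration to get your rate.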